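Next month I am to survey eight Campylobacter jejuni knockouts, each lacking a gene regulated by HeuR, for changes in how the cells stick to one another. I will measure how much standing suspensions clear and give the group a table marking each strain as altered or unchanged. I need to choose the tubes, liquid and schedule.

These numbers arise because cells clump, helped by their flagella, and sink out of the top layer. How much a partial flagellar defect shows can depend on conditions. The NCTC 11168 cjridA knockout from Mueller-Hinton (MH) agar reliably lags at 24 hours in MH broth with 0.002% Tween-20. Its apparent normality in PBS, in plain MH or at 48 hours rests on anecdote, but precautions are cheap.

I'll default to that detergent broth at 24 hours, alongside the parent and an aflagellate pseC strain. Each glass tube gets 5 mL at OD600 1.0. I'll remove and read the top 1 mL, leave the rest still in room-temperature air, then read the top 1 mL again for the percentage drop.

Since the recipe is unproven for my knockouts, I'll also compare PBS, plain MH and detergent broth, with separate tubes for 2, 6, 24 and 48 hours. Where a plain medium works, I'll keep it. Detergent-only differences will get complementation. No strain will be marked unchanged until it has been through that comparison.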